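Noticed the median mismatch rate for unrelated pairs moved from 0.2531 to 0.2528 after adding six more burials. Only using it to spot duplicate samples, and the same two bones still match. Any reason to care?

No, that is nothing to worry about. A change of 0.0003 is about 0.1% of the baseline, and a median is expected to move slightly when six burials add a batch of new pairs.

With pseudohaploid calls, two samples from the same person should mismatch at about half the unrelated rate, so your expected duplicate value has gone from roughly 0.1266 to 0.1264. First-degree relatives sit near 0.19, leaving a gap far larger than the shift.

Your two bones still come from one individual, or from identical twins if they cannot belong to the same skeleton. Use the new median and carry on.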